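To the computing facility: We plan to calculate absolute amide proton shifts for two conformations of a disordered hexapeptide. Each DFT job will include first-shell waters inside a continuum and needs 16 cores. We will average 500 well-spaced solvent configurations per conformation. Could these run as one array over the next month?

Your jobs each freeze an environment that really fluctuates, and an average over only a few such instants is noisy. With about five snapshots per state, explicit water can hide most conformational differences. Reports vary, but users with so few frames should check for this, and would generally start with empirical predictors and continuum-only DFT across all nuclei.

You, however, have 500 configurations, which, if independent, give a standard error ten times smaller than five would. You also want absolute amide values, which a continuum underpredicts. This is the job that explicit water suits, so keep the shells as planned. Submit one array of 1,000 jobs at 16 cores each, and average the shifts within each conformation.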